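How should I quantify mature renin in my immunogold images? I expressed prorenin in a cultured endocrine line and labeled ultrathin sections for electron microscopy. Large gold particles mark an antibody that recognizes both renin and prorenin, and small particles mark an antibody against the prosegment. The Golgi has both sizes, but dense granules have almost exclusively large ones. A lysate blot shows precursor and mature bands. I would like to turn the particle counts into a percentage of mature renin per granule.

Before converting any counts, find out whether granules also lack small gold in cells that have no detectable mature renin.

Your calculation assumes that the prosegment is equally accessible everywhere. In a fixed section, its conformation or a binding partner could conceal it specifically in granules. Each concealed precursor would then count toward mature renin, potentially producing your entire pattern. Electron microscopy still depends on antibody access. Your blot uses denatured protein, and it shows only that mature renin exists somewhere in the lysate.

1. Find closely matched cells that make prorenin and have granules, but show no mature band on a reducing blot. A processing-deficient derivative is a candidate. Inhibitor-treated cells qualify only if the blot agrees, since cleavage can continue.
2. Fix, section, label and image those cells alongside yours, using both antibodies under identical conditions.
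3. For each gold size, calculate particles per square micrometer over granules and Golgi, and subtract background. Identify the compartments by morphology or a separate marker.
4. Divide granule density by Golgi density for each antibody. Compare the gap between these two ratios across cell lines, using means from at least three independent cultures.
5. If the control granules are also short of prosegment label, leave the form unassigned. If the shortage appears only in cells that cleave prorenin, your interpretation gains support.
6. Confirm any assignment by blotting isolated granules or using a validated antibody against the cleaved end.

A mismatch in the control would not prove masking. Trace cleavage and off-target labeling remain possible, so test knockout cells, and check both antibodies against host and introduced renin if their species differ.

If the control shows the mismatch, or you cannot obtain one, omit the percentage. Report granule protein without an accessible prosegment epitope, which may be mature renin, masked prorenin, or both.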